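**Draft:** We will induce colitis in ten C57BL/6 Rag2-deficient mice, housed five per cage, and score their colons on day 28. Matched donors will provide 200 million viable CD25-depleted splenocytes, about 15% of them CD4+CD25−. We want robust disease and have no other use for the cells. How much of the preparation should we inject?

**Comments:** Using everything available can backfire with interacting cell populations, since absolute numbers can change the outcome at fixed proportions. With this inoculum, 40 million cells per mouse can prevent colitis. About 6 million conventional CD4 cells, together with B cells and residual CD25−Foxp3+ cells, rebuild regulation.

That protection depends on the large CD4 pool, however. Your entire supply, split ten ways, gives each mouse 20 million splenocytes, including 3 million CD4+CD25− cells. This is the standard disease-producing dose, so use it all as it is.

1. Resuspend the cells evenly in sterile PBS.
2. Inject 20 million into each recipient.
3. Monitor weight and condition under your usual humane endpoints.
4. Score the colons on day 28.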